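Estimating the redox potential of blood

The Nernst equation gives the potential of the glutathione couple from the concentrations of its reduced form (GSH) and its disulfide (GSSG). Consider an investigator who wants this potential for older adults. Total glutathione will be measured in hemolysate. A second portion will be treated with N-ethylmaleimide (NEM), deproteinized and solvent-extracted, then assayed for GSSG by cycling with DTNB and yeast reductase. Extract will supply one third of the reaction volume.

The potential depends on log([GSH]²/[GSSG]), so halving apparent GSSG makes it about 9 mV too negative. Customary dichloromethane extraction can do this when standards go unextracted. With neutralized standards, it roughly halves the cycling rate, and chloroform and ethyl acetate cost more. Octanol preserves nearly the full rate, whether or not the suspected cause, dissolved solvent inhibiting the enzyme, proves correct.

Precipitate protein with trichloroacetic acid, remove NEM with three five-volume octanol extractions, and neutralize. Calibrate with standards carried through every step, and enter that GSSG value in the equation.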